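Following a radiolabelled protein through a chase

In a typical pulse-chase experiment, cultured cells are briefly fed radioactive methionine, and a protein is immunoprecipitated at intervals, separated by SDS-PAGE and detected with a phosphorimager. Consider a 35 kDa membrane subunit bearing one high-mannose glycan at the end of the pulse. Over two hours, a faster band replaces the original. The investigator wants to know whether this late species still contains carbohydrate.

The pulse sample supplies the two standards needed. Digest one aliquot fully with Endo H, leaving a single GlcNAc, and another with PNGase F, leaving no sugar. Counter any SDS with nonionic detergent before adding PNGase F.

Arithmetic suggests that these standards are interchangeable, since 203 Da is about 0.6% of the subunit. However, mobility also reflects detergent binding, conformation and charge, and the Endo H product can run perceptibly higher. Using it alone as the "deglycosylated" marker could therefore misplace the baseline.

Run untreated pulse material, the Endo H digest, the PNGase F digest and the late sample in consecutive lanes with similar counts. A repeatable step between the digests shows that the gel distinguishes the one-sugar and sugar-free products. Only then does a late band level with the PNGase F product support full deglycosylation. A slightly slower band suggests a remnant.

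This separation has little documentation and must be checked for each protein. The asparagine-to-aspartate conversion caused by PNGase F may contribute to it. Without a step, the question remains open.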